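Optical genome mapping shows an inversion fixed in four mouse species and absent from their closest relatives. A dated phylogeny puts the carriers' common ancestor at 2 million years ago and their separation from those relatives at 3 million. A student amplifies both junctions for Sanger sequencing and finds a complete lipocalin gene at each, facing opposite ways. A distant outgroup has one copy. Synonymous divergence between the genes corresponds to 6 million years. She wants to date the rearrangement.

**1. Why can she not simply report 6 million years?**

That figure, from T = K/(2r), with K the corrected divergence and r the neutral rate per lineage, dates the duplication. Staggered breaks can duplicate and invert DNA simultaneously, but an inversion between older tandem genes gives the same layout. Such breaks are too common to dismiss by parsimony, although their frequency is poorly known. The outgroup may have branched off before either event.

**2. What should she report?**

The inversion should predate its carriers' common ancestor and postdate their split from noncarriers, giving 2 to 3 million years. If the uncertainty around 6 million clearly excludes that range, she should show the duplication separately as an earlier event. Ancestral polymorphism could push the inversion beyond the range, while continued gene conversion would make copy divergence unsafe even as a maximum.

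**3. How can she check the order of events?**

She should align both junctions with uninverted sequence and build a gene tree including neighboring lipocalins and the outgroup gene. Shared intergenic DNA with truncated genes would favor staggered breaks. Adjacent copies in a close uninverted relative would strongly indicate that duplication came first.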